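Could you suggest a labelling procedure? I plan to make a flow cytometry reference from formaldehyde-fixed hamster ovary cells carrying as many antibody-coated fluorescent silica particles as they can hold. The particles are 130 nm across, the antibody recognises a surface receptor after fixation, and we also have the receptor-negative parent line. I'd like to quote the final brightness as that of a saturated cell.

You can forget the common fear of endocytosis, since fixed cells can't take particles up. Think instead about how you will recognise saturation with a reagent whose units may differ. Wherever a capable few do most of the reacting, the signal can level off because they have gone, however many of the rest remain.

Some of your particles may carry much more accessible antibody than others. Using those up would leave your reference dimmer than a saturated cell, and wrongly described. This is a suspicion for silica, and even for magnetic nanobeads the explanation is tentative.

What is known is that those beads can plateau on human blood cells at roughly half of capacity while overwhelmingly unbound, and that fresh beads raise the load. So label in rounds. Start with a million cells in 100 µL of cold PBS with BSA and about 100,000 particles per cell. Mix occasionally for 30 minutes, pellet, throw away the supernatant and add new particles. Read washed samples after each of up to five rounds, alongside the parent line. Call the cells saturated only when fresh particles give no further receptor-specific brightness.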